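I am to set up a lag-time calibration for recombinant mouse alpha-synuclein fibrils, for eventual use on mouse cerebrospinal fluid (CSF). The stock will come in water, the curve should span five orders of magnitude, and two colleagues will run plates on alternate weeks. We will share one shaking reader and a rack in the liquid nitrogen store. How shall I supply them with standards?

One material has to mean the same thing on different days, and we will judge it by how fast it acts. For anything that grows from its ends, that depends on the number of pieces as well as the mass. Storage could preserve one and change the other.

That may be why some recombinant alpha-synuclein fibrils seed markedly faster once snap-frozen in water, although fragmentation hasn't been proved. One cycle can do it, five do more, and weak dilutions move furthest. In CSF there is no obvious change. I can't assume any of this for our mouse preparation, but if it applies, a box of frozen water standards would make our samples read low, and refreezing could set my colleagues' results apart.

I'll hand out single-use aliquots of concentrate, to be diluted on the day in seed-negative CSF. To learn whether handling matters for these fibrils, I'll run full series after zero, one and five cycles in each diluent, side by side with unseeded wells, in three independent experiments, comparing lags and slopes. Since CSF itself accelerates some assays and inhibits others, I'll also spike one dose into negative CSF from several animals, alongside water. Quantities compared across animals will go down as approximate.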